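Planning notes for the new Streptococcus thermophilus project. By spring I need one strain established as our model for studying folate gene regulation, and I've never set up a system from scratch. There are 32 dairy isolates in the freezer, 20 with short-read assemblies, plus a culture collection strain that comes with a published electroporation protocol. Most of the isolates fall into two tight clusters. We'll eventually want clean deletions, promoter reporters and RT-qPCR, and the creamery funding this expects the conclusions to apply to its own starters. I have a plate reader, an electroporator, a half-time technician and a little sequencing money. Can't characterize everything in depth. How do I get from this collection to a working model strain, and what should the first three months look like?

I'd choose a typical, transformable isolate from the cluster containing the creamery's main starters, keeping the collection strain as your positive control and fallback.

In month one, ask which starters matter most and use the assemblies to shortlist about six, covering both clusters. Check for intact folate, competence and restriction-modification genes. Sequence any key starter that's missing. Make single-colony master stocks, then test antibiotic sensitivity and growth in LM17, milk and folate-free defined medium at 42 °C.

In month two, try the published electroporation protocol with one shuttle plasmid. Also try natural transformation in peptide-free defined medium with about 1 µM ComS peptide and a resistance cassette with 1 kb flanks, often the easiest route to deletions. For the best three strains, measure folate by microbiological assay and pilot RT-qPCR with and without folate at matched growth phase.

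Even within a tight cluster, an unusually transformable strain may lack a restriction-modification system whose methylation alters a few genes' expression. Folate genes may well be unaffected, but check by including a key starter in the pilot.

In month three, attempt one clean deletion and one reporter in your top two. Luciferase is a good choice because these media autofluoresce. Commit to the strain that works reproducibly and has typical folate behavior, preferably sharing the starters' restriction-modification systems, and close its genome with long reads.

If no isolate transforms by week ten, use the collection strain. Either way, confirm key findings in milk with two starters from each cluster.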